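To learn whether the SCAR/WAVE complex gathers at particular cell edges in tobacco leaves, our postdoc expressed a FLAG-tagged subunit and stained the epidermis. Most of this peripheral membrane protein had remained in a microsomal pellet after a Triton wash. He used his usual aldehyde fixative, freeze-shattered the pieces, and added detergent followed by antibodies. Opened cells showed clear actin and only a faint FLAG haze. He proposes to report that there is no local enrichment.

Before accepting that, I would ask whether the complex survived staining. Its target, ARP2/3, also stays in Triton-treated microsomes but can be stripped from aldehyde-fixed leaf cells. What retains ARP2/3 is early treatment with MBS (3-maleimidobenzoic acid N-hydroxysuccinimide ester), which links amines to thiols. A gentler detergent is no proven substitute. I recommend this pilot at room temperature.

1. Make PEM (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9) with 0.05% Triton for both baths, excluding Tris, glycine and thiols.
2. Before any aldehyde, soak tissue for 20 minutes with 400 µM MBS, just added from dry DMSO.
3. Transfer it for one hour to 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde.
4. Wash, freeze-shatter, permeabilize for one hour in PBS with 0.1% Triton, and rinse with glycine buffer before staining.

This extends thin evidence to another complex and species, so he needs untagged and MBS-free controls, imaged identically. He should score vacuolated, actin-labeled cells, since the procedure is unreliable in dense cytoplasm.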